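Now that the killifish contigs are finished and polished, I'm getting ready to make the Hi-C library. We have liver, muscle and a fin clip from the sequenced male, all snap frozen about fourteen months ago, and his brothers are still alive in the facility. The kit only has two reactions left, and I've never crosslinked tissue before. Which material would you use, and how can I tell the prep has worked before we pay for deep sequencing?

I'd use his liver, which is rich in nuclei and matches your assembly. Fourteen months at -80 °C is normally fine. Practise nuclei preparation on a brother first, and reserve reaction two for fresh brother's liver if needed.

1. Grind the kit's recommended amount under liquid nitrogen. Crosslink as directed, typically in fresh 1 to 2% formaldehyde for 10 to 20 minutes, then quench.
2. Save aliquots before digestion, after digestion and after ligation. The DNA should start large, shrink, then shift upward.
3. Sequence one to two million pairs and map them to your contigs. Look for roughly 20% or more of within-contig pairs spanning over 10 kb, and very few duplicates. Short contigs lower that fraction.

If it passes, order about 100 million pairs per gigabase.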